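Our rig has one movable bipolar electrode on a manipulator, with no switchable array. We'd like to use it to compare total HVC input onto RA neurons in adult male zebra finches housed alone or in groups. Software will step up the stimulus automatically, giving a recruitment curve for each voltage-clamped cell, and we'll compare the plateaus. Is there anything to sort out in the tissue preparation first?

Compare straight parasagittal slices with slices tilted by 26° before you begin the housing experiment. The straight cut may give lower plateaus, by an amount that hasn't been established. An automated curve won't reveal this, because it levels off once you've recruited the axons available to your electrode, however many others the cell had.

Split the brains of a few adults of matching age down the midline. Section one half straight, and fix the other dorsal side down to a 26° ramp. Alternate left and right, and which half goes first.

With a movable electrode, the search for the best pair becomes a search for the best position. Try the same pattern of sites about 1 mm dorsal to RA every time. Record several neurons per slice, including weak stimuli that fail 25–75% of the time to get single-fiber size. Require each plateau to stay flat over more than a threefold rise in intensity.

If tilting gains nothing, check the ramp's orientation before picking a plane. If it consistently lifts the plateaus with little change in single-fiber size, use it for both housing groups.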